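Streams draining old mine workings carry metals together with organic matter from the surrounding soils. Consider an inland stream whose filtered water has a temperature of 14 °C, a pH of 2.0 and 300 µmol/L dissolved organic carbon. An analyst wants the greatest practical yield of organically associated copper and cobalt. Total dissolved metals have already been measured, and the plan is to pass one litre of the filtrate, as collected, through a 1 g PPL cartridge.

This stream is already at pH 2, so the analyst can load it as planned. Untreated fresh water gives poor yields when it is near pH 8, because most of its ligands are charged and carry their metals through the sorbent. Such water benefits from acidification to pH 2, which retains roughly four times the organic matter at the cost of some dissociation. Here the stream's own acidity has already protonated the ligands, and no adjustment is needed.

The ordinary procedure therefore applies. The cartridge is conditioned with methanol followed by 0.01 M HCl, and the sample is applied slowly. Its 0.3 mmol of carbon is well below the limit of about 1 mmol per gram. After a rinse with two cartridge volumes of 0.01 M HCl, the sorbent is dried under nitrogen and eluted with at least 5 mL methanol. A known fraction is evaporated and taken up in 1 M nitric acid for ICP-MS. Recovery is the blank-corrected metal in the whole extract divided by the dissolved metal loaded.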